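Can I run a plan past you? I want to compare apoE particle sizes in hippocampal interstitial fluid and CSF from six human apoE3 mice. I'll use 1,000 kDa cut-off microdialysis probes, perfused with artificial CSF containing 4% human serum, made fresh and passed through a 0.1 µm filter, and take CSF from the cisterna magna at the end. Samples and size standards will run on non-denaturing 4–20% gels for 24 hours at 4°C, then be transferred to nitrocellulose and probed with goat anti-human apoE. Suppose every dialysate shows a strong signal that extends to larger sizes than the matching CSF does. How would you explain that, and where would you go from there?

An apoE molecule in the collection tube could have arrived by two routes. One begins at an astrocyte, passes slowly through the extracellular space and crosses a membrane that hinders larger particles. The other begins in the syringe, because human serum contains apoE on HDL, remnants and VLDL. Most of these particles pass a 0.1 µm filter, and they then flow to the outlet without having to cross the dialysis membrane. The antibody recognises human apoE from either source.

Serum contains roughly 30–50 µg/mL apoE, so the perfusate starts with about 1–2 µg/mL. The brain's contribution after incomplete recovery is probably tens to a few hundred ng/mL. Serum apoE should therefore dominate, including on particles larger than those in CSF, which never meets the perfusate.

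A molecule that does come from brain then waits for hours among serum lipoproteins. Because apoE is exchangeable, it can move onto them, so even its apparent size may no longer reflect its original particle. Subtracting a blank would not correct this.

The strong, larger signal is most likely apoE from the perfusate, and it does not establish that interstitial particles are larger. Run unused perfusate beside the dialysates, where it should reproduce most of the pattern. Then repeat with purified albumin confirmed free of apoE and lipoproteins, checking first whether serum albumin was what the recipe intended. Passing CSF through a probe in vitro, with the same perfusate and waiting time, will show whether sampling itself shifts particle sizes.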